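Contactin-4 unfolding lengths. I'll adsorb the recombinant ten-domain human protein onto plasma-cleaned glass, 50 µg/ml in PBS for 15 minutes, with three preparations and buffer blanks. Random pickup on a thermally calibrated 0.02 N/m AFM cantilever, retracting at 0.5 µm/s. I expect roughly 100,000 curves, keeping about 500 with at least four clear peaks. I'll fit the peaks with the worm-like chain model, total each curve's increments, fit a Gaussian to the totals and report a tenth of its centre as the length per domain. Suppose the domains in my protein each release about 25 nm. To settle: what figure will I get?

The detail that matters is dividing by ten when a curve needs only four peaks to be kept. A tenth of the total equals the length per domain only if all ten domains unfolded in that curve. Could partly stretched molecules be rare enough to ignore? Here they will be the great majority. The protein adsorbs at arbitrary points, the tip picks it up at another, and only the domains between those contacts bear the load. The weak attachment often breaks before even those have all unfolded.

This leaves each increment at about 25 nm but reduces how many go into the total. The last peak is normally detachment, so curves with four to six peaks, which should dominate the retained set, give three to five increments and totals of about 75 to 125 nm.

The reported figure will therefore be roughly 8 to 13 nm, well short of the true 25 nm. Its exact value will depend on the mix of peak counts. Three preparations may agree closely because they share the same bias, and buffer blanks will not reveal it.

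I should instead pool the individual contour length increments between successive peaks and fit that distribution, or divide each total by its own number of increments. The same 500 curves will then give about 25 nm per domain.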